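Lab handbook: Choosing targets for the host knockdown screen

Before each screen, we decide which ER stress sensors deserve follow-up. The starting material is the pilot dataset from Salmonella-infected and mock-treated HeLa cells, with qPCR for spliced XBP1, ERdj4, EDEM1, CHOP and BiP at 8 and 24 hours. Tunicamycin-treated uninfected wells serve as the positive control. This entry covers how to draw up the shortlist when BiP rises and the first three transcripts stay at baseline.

A shortlist drawn straight from these data would drop IRE1, which may be signalling. IRE1 only cuts XBP1 RNA. Rejoining needs the ligase RTCB, which can fall during infection while phosphorylated IRE1 still activates JNK through TRAF2. ERdj4 and EDEM1 depend on spliced XBP1, so they share its blind spot. Keep IRE1 listed as undetermined until you have done the following.

1. Harvest RNA and protein at about 1, 4, 8 and 20–24 hours, with matched mocks and phosphatase inhibitors. The first harvest matters most because phosphorylation can peak early. BiP rises late and is not specific to IRE1.
2. Blot phospho-IRE1 (Ser724) and total IRE1, since this readout needs no ligation. Calculate (phospho/total in infected cells) ÷ (phospho/total in matched mock). Confirm the band by knockdown and set the threshold from replicate variation.
3. Measure RTCB protein, splicing and phospho/total JNK in parallel to see whether the two outputs diverge.
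4. Compare independent IRE1 siRNAs, KIRA6 (0.5 µM) and 4µ8C (25 µM), because JNK has other activators. Kinase signalling should weaken with knockdown and KIRA6 but survive the RNase inhibitor 4µ8C. KIRA6 alone is insufficient, as it also suppresses the RNase and has off-target effects.
5. If phosphorylation and splicing disagree, consider giving tunicamycin to infected cells, whose splicing capacity the pilot never tested. Sorting may also help, because bystanders could respond differently.
6. Score each time point. A reproducible phosphorylation rise, ideally with IRE1-dependent signalling, means IRE1 is active and belongs in the screen. Separately, increased IRE1-dependent splicing means the RNase is active. If both are flat with working controls, record no detectable activation.

Results are mixed between laboratories, so confirm the mismatch in your own cells before ordering the screen. RTCB loss remains a plausible cause without proof by rescue, and phosphorylation does not demonstrate RNA cleavage.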